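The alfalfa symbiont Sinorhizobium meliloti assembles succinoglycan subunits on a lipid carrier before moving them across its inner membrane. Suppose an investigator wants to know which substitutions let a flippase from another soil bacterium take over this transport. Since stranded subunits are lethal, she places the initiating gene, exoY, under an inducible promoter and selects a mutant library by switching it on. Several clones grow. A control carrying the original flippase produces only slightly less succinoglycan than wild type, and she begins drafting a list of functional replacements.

Her list describes rescue in the selection host. Many entries, possibly most, may fail once exoY is under its own promoter.

The control seems to say that returning to wild type adds only a little work. However, output through an efficient flippase does not measure the activity needed for survival. Newly acquired activities are often weak, and a cell can form a colony while making a small fraction of the normal polymer. Hits may therefore lie barely above the survival threshold. If a later step caps output, similar yields may also conceal quite different precursor supplies. These explanations are plausible but untested, and no general failure rate is known. Transfer has to be measured, as follows.

1. Remove clones that make no succinoglycan. Retransform the other alleles into fresh selection host to confirm that they cause rescue there.
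2. Determine polymer per cell mass, colony size and cell shape. Use both wild type and the selection host with its native flippase as references. Poor yield suggests marginal function even when growth looks good.
3. Prepare the decisive strain, with exoY under native control and an inducible native flippase at a separate site. Keeping inducer present so that suppressors gain no advantage, put each variant at the native flippase locus behind the original promoter and ribosome-binding site.
4. Plate dilution series with and without inducer, including the native and unmutated foreign flippases as controls. Record colony size and divide the uninduced count by the induced count. A ratio near one with healthy colonies indicates rescue. Test all variants, since the behavior of a few does not predict the others.
5. Delete the inducible copy from those that pass, because leaky expression could be supporting them, and verify that succinoglycan is still made.

The finished list should have separate columns for rescue under induced and native exoY control.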